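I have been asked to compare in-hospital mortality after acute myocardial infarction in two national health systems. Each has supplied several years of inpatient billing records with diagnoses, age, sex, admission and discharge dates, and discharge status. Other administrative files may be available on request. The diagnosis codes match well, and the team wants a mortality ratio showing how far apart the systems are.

Ordinarily I would divide in-hospital deaths within 30 days, D, by inpatient cases, N. But billing decides who becomes an inpatient. Someone who dies an hour after arrival may be an inpatient in one system and an outpatient in the other, so the more complete recorder looks worse. A quarter or more of hospital deaths can fall on the arrival day, which makes this my priority.

1. I will establish how each system bills deaths before admission and tabulate deaths by length of stay. A small day-zero share suggests omissions.
2. I will calculate conventional mortality, D/N. Shortening follow-up would probably magnify any bias.
3. If I can get emergency department records, I will count deaths without admission with infarction listed first, E, and calculate (D + E)/(N + E) wherever they were omitted. I will not add onward transfers, who should appear elsewhere, or people released alive, whose infarction was probably ruled out.
4. Otherwise, I will remove all same-day stays, N0, including their deaths, D0, in both countries, giving (D − D0)/(N − N0). I will use matching admission and discharge dates, since length of stay may be rounded up. This understates absolute mortality, discards deaths that may reflect early care, and misses short overnight stays.
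5. I will standardize each version by age and sex and report conventional and aligned ratios together. Transferred inpatients stay in throughout, with their exclusion examined separately.
6. Where possible, I will check that the corrections agree and that adding emergency deaths brings the day-zero shares closer. I will then repeat everything within ST-elevation infarction.

Those checks matter because the evidence covers just one condition and one country pair. Any remaining gap could reflect severity, coding, length of stay or prehospital deaths, so I cannot call it a quality difference.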